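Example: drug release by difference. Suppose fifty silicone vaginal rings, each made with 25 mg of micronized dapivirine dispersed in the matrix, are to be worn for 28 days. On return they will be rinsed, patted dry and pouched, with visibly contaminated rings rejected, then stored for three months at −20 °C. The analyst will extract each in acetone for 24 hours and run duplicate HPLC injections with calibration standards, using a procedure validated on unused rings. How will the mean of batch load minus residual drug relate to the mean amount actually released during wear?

The extraction was validated on unused rings, whereas these will have been worn and may carry traces of blood or vaginal fluid even after rinsing. Any drug that the analyst fails to recover is counted as released, so it is worth asking whether those traces could lower recovery enough to matter.

Consider the amounts. A ring of this type releases roughly 4 mg in 28 days, leaving about 21 mg. Inflating the release estimate by a tenth would require losing about 0.4 mg, or 2% of the residual drug. That drug is dispersed through several grams of silicone, while the residue on a rinsed, visibly clean ring is at most a thin surface film. To cause such a loss, the film would have to destroy the drug, hold it against the solvent or seal the ring.

None of these is plausible here. Dapivirine is chemically stable, and at −20 °C both reaction and migration to the surface are slow. Acetone penetrates and swells silicone, dissolves dapivirine and denatures proteins, freeing drug bound to them. A trace of biological material will not keep it out for 24 hours. The rinse itself removes very little drug from the matrix, because dapivirine is barely soluble in water.

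Individual rings will differ slightly from the batch load, and each assay has some random error. As a rough illustration, a combined scatter of 0.5 mg per ring gives a standard error of about 0.07 mg across fifty rings, which is small beside the amount released.

The mean of batch load minus residual drug will therefore closely match the mean amount actually released during wear. A mean residual of 21 mg, for example, can be read as about 4 mg released, with no correction for biological residue.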